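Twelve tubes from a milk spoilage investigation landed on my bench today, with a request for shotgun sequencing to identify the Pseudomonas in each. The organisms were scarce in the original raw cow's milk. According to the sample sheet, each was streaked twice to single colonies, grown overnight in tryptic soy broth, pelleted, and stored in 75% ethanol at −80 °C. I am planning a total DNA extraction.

Is there any reason to remove host DNA first? That matters when milk itself is sequenced, because the cow's cells supply almost all the DNA and crowd out rare bacteria. For such material I would start with selective host lysis, even after storage in ethanol.

These tubes, however, hold broth cultures grown from purified colonies. The cow's cells were left behind during isolation, and the organism's scarcity in the original milk no longer affects its share of the reads. Depletion would have nothing useful to remove and could cost me some bacterial DNA. Total extraction is the right choice.

I will spin the cells down, remove the ethanol completely, and use our ordinary bacterial genomic DNA kit with a routine extraction blank. After measuring the DNA by fluorometry, I will prepare standard libraries and aim for roughly 50-fold coverage, which is about 325 million bases for a 6.5-megabase genome. Then I will assemble the reads, check that each assembly represents a single organism, and compare it with type-strain genomes to assign the species.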